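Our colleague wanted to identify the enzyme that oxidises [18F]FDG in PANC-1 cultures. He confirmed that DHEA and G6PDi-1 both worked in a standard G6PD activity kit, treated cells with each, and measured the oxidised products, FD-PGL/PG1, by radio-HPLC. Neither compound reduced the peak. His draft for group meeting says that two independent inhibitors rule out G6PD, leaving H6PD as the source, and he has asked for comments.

FD-PGL/PG1 can depend on G6PD and still increase under G6PD inhibitors. Both of these drugs can raise the metabolite and tracer uptake in cells where silencing G6PD removes roughly two thirds of the peak and silencing H6PD leaves it nearly intact. His kit uses glucose-6-phosphate, so it cannot forecast even the sign of the tracer's response. The draft's conclusion does not follow.

The main omission is genetic evidence, which a second inhibitor cannot supply. He should deplete G6PD and H6PD individually, blot for both, and label the intact cells alongside controls once the targeted protein is low, at about 72 hours.

He should also test lysates on FDG-6-phosphate and glucose-6-phosphate in separate reactions, each with and without drug. Suitable starting conditions are 30 mM substrate and 0.6 mM NADP+, read at 340 nm. Oxidation of the fluorinated substrate may be undetectable at baseline and appear weakly with DHEA, so an inactive lysate cannot rule out G6PD either.

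For the cell comparison, each inhibitor should go in with the tracer or an hour earlier, with one hour of labelling at 1 g/L glucose. All cultures are then extracted in cold methanol and buffered saline at 3:1. He should resolve the extracts by strong anion-exchange radio-HPLC using a phosphate gradient, matching peaks to enzymatically made standards. Because the lactone hydrolyses unaided, it is reported with the acid.

Counting only peaks at least five times background, he can calculate:

Fraction = peak area / sum of peak areas

Estimated amount = fraction × uptake per cell

He may name an enzyme once its knockdown reduces the peak. If FDG-1-phosphate also climbs under the drugs, broader metabolic changes are likely. Extra FD-PGL/PG1 is no proof of ineffective inhibition or greater native glucose flux.

Support for this pattern is slim, confined to cultures and inconsistent across laboratories. He needs to check each drug and both knockdowns in PANC-1 before rewriting.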